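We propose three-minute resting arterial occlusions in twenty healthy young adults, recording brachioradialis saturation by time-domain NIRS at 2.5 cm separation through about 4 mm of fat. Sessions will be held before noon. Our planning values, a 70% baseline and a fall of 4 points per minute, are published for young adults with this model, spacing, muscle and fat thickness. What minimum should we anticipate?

Review: The forecast relies on someone else's rate. Such numbers bias a prediction toward their source whenever that source differs in something that governs them. In NIRS the instrument matters greatly: a continuous-wave oximeter's 11 points per minute would predict 37%, and make a sound time-domain recording look like cuff failure.

Here, however, the source matches in device, geometry, tissue and population, which is just when a published slope is the right starting point. The ordinary calculation stands. Subtract three minutes at 4 points per minute from 70%, state an expected minimum of about 58% if the initial slope persists, and proceed.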